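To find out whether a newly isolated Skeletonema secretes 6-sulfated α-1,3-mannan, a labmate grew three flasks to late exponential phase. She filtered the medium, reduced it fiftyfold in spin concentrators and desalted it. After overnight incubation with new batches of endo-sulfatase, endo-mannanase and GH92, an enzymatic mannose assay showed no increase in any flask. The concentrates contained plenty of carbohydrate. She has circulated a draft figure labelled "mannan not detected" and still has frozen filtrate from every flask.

Her experiment could have produced this figure even from a heavy producer. The main difficulty is that spin concentrators enrich the other polymers along with the target, and sound enzymes may show no activity in the resulting mixture. New batches, agreeing flasks and plentiful carbohydrate do not rule that out. In addition, her assay looks for free mannose, while these enzymes mostly make mannose-6-sulfate. The label should read "inconclusive" while she retests.

She should begin by putting roughly 200 mL of each thawed filtrate over anion-exchange resin. Washing at 1.35 M NaCl should remove much of the other anionic glycan, and 2.5 M should release the mannan for desalting. Because the isolate is new, she should run salt steps once and use acid hydrolysis to see which contain the mannose. Perfect separation is not always needed for detection.

Next comes digestion, using 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS (pH 7.5), 0.5 M NaCl and sea salts, which provide calcium. Every sample needs a heat-inactivated partner.

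She can then either measure reducing ends with PAHBAH or keep her assay and precede it with an exo-acting mannose-6-sulfate sulfatase. For confirmation, fluorophore-assisted electrophoresis should reveal a ladder after the two endo-acting enzymes and the sulfated monomer after GH92.

To obtain a number, she subtracts the partner's signal and reads the difference against digested pure mannan. She divides the total mass in the eluate by the filtrate volume and then by fractional column recovery. That recovery should be measured with a known load and will probably be near 0.8.

Finally, any remaining negative needs the same dose of pure mannan added to purified sample and to plain buffer. This checks her own material, which matters because published support for the inhibition is thin and its cause unidentified. A smaller rise in the sample means purifying again. Similar rises let her restore "not detected," for this mannan structure only.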